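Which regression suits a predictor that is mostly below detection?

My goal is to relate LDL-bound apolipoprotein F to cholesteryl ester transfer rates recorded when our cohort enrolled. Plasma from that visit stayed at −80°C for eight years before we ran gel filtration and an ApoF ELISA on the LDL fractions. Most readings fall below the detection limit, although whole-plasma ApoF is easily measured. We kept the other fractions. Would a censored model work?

Best answer: Readings like yours arise when ApoF separates from LDL during long frozen storage and moves to about 96 kDa. A censored model would only describe what stayed behind. Assay your remaining fractions past albumin, then rebuild the predictor as LDL-peak plus 96 kDa-peak ApoF, per volume of plasma loaded. Leave aside the 470 kDa HDL-associated pool, which apparently survives storage intact. Exact recovery for each person is unproven, so interpret the slope cautiously and confirm that newly drawn plasma has no peak at 96 kDa.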